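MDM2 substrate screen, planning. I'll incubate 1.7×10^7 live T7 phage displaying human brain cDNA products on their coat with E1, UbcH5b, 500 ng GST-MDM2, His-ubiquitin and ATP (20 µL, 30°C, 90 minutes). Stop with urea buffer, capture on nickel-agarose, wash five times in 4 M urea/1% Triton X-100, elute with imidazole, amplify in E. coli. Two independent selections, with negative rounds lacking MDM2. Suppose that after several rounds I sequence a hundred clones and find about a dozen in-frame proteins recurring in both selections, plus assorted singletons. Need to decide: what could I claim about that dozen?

We're borrowing denaturing His-ubiquitin capture from work on free proteins, where nothing needs to survive and the tag sits on the substrate itself. Our particles must stay infectious. T7 is robust enough to tolerate about 4 M urea and detergent, so this should work if the stop buffer is no harsher.

Next, could we recover mere binders? MDM2 ubiquitinates itself and could bridge a phage to nickel, but that link would have to survive five urea/Triton washes, which few should. Histidine-rich peptides and MDM2-independent ubiquitination are addressed by our negative rounds.

Finally, each displayed protein comes attached to a lysine-bearing capsid. Indiscriminate coat modification wouldn't favour the same dozen inserts twice. An insert could recruit MDM2 and have the neighbouring coat modified instead, but the recruited insert is itself well placed to accept ubiquitin, so this probably explains only a minority.

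We can call the dozen reproducibly selected candidate MDM2 substrates, most of which are likely to be ubiquitinated in vitro as the displayed fragments. We should confirm them off the phage, with and without MDM2. Ubiquitination of the full-length proteins in cells, and any degradation, need separate evidence, and the list won't be exhaustive.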